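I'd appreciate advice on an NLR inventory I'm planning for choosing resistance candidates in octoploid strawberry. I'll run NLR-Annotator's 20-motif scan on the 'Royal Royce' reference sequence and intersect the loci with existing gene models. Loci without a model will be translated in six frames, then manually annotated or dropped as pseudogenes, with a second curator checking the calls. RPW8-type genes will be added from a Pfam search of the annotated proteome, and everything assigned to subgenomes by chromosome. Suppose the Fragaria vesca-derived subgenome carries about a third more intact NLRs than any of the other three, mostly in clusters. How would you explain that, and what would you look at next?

The first consideration is whether the search could create the imbalance. A fixed motif set will miss some divergent or truncated NLRs, but it targets conserved features, particularly the NB-ARC domain, that intact receptors generally retain. The main weak spot, the RPW8 class, has its own search. To produce a one-third excess from equal numbers, the scan would have to miss an extra quarter of the intact genes in each of the other three subgenomes. That is implausible among such closely related Fragaria genomes.

Gene models could also favour the vesca-derived subgenome if F. vesca evidence guided annotation. However, scanning the DNA directly and curating loci without models removes most of that bias. Only the RPW8 additions depend wholly on the proteome, and confirming that the excess survives without them is easy.

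The difference is therefore best read as real. It fits the established dominance of the vesca-derived subgenome, which has retained more genes and tends to be more highly expressed. Its concentration in clusters points to better retention or greater expansion of tandem arrays, which gain and lose copies through unequal crossing over. Some of the excess may also have arrived with the progenitor, so counts alone cannot date it to after polyploidisation.

The next step is to express NLR numbers relative to total genes per subgenome, then align homoeologous clusters with each other and with diploid F. vesca and F. iinumae. Pseudogenes or deletions at matching positions in the other subgenomes would support biased loss, young subgenome-specific paralogues would support expansion, and equally large arrays in diploid F. vesca would support inheritance. Local gene trees can confirm the ancestry of key clusters, since homoeologous exchange can make it differ from the chromosome label. For choosing candidates, favour intact, expressed genes within mapped resistance intervals on any subgenome, and check them in resistant germplasm, because 'Royal Royce' may lack the useful allele.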